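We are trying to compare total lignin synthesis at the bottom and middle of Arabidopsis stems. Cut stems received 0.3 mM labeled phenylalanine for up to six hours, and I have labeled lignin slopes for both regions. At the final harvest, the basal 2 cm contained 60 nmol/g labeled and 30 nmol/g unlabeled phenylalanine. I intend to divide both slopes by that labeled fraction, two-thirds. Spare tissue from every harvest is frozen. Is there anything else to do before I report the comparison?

The middle region needs its own enrichment value. Native phenylalanine is fairly even along the stem, but expect 20–30 times less free label above the basal 2 cm, which appears to draw it off for lignin.

For your samples, that suggests 2–3 nmol/g labeled beside about 30 unlabeled. Enrichment, calculated as labeled/(labeled + unlabeled), would be around 6–9%. Dividing by two-thirds could therefore understate mid-stem synthesis roughly seven- to tenfold.

1. Extract the spare tissue and measure both forms of phenylalanine in each region at each time. Take the standards down to about 0.2 nmol/g. My estimate comes from a narrow evidence base and should not replace this measurement.
2. Find an interval where local enrichment is reasonably steady, and divide that interval's labeled lignin slope by it.
3. Do not fill gaps using absorbed label minus expected consumption. Supplying phenylalanine seems to increase its use, which is one reason that calculation leaves far too much in the upper pool.
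4. Report these as rates under feeding unless a comparison of doses shows that they hold steady.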